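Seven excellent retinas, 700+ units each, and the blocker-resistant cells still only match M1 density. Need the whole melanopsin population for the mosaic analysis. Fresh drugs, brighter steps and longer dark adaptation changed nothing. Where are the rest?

Most likely they're on your array but fail your response criterion. M2 and M4 to M6 cells have much smaller melanopsin currents than M1s, and without synaptic drive many fire weakly or fall silent.

Add a second classifier before the drugs. Interleave 10 second steps of melanopsin-high and melanopsin-low spectra, cone-matched (easier in red-cone knock-ins) and both saturating rods. Since melanopsin is slow, require extra late firing to the high spectrum without a matching onset difference. Accept cells passing either test, because the two find largely separate populations. This may not hold in every lab, so check for false positives in melanopsin knockouts.

In your existing data, sort control and blocker periods together and average the sustained ON units' firing under blockade, looking for a small, slow rise that outlasts the step. If units vanish, try about 6 mM potassium and 60 second steps, five minutes apart. Matching M1 density doesn't prove your current cells are all M1s.

A complete mosaic still needs anatomy, since even excellent arrays miss cells. Stain whole mounts for melanopsin with tyramide amplification. That reveals M1 to M3 well, while strong SMI-32 staining, large somata and ON stratification identify M4. Add ChAT as a depth marker, and image the inner nuclear layer for displaced M1s. M5 and M6 stain poorly and may escape both tests, so the fullest coverage needs Opn4-Cre with a reporter, checking morphology because it can label other cells too.

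Analyze each subtype separately and track retinal position, since pooled mosaics can look random and densities vary regionally. If you fixed any of the seven retinas, start with those.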